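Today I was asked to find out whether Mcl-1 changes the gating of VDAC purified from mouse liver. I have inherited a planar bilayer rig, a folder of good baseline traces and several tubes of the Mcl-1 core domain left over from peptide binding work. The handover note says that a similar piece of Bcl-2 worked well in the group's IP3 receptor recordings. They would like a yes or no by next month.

The usual move would be to thaw the soluble core and record, but I could not interpret a negative result, because that construct has no membrane anchor. The Bcl-2 precedent does not help me. Its close relative Bcl-xL can stop inhibiting IP3R1 when trimmed in that way, despite remaining folded and becoming more stable.

So I need full-length Mcl-1, tagged at the N terminus. I will check its intact mass, since a tail clipped during expression could pass both nickel purification and a gel. If bacteria will not make it whole, I will try cell-free synthesis with nanodiscs and include empty discs as a control.

Before using the rig, I want separate proof of membrane activity. I will titrate it against dye-loaded liposomes with 100 nM Bax and 20 nM Bim, normalizing to release without Mcl-1. Then I will compare vehicle with matched doses of core and complete protein.

The evidence for an anchor requirement is narrow and concerns another protein and channel. I will adopt the convenient core only if it matches full-length activity in my bilayers.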